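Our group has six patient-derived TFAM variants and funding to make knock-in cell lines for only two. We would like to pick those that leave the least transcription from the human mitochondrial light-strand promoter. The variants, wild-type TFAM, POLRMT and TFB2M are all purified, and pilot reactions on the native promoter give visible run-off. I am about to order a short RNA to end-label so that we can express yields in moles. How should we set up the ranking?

Order the trinucleotide matching +1 to +3 and label its 5′ phosphate. Its three identical bases look slippery, yet it primes cleanly. It is the dinucleotide that slips or stalls as a dead-end trimer, and the seemingly anchored +2 to +4 trimer primes poorly. Either could push your weaker variants into background, though the size of the loss is unknown.

Verify full-length product with wild type first. Then titrate each TFAM, multiply total primer concentration by the run-off share of lane counts, and choose the two variants with the lowest linear-phase yields across the titration.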